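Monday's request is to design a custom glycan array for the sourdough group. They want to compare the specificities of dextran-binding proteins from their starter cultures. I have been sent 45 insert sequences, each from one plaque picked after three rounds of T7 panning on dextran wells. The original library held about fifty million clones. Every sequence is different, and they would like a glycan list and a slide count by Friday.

My slide count depends on how many real binders there are, and I cannot yet assume any. With no repeats, these 45 could easily be bystanders.

One clone in this library begins at 2 × 10⁻⁸. If a round on dextran nets only 15-fold, as can happen with carbohydrate targets, it has now reached about one in 15,000. Profiling today's picks could waste the whole order.

For a 10% share, I calculate log(0.11 / (2 × 10⁻⁸)) / log(E). That comes to six rounds when the per-round enrichment E is 15, and seven when it is 10. I have little evidence for E on dextran, so I will request a control series of a known binder in insertless phage, reaching that same rarity and read by plaque PCR.

I will ask the group for five more rounds, keeping each intermediate pool, and then for sequences of the recurring inserts. Friday's estimate will provisionally cover a handful of purified proteins. The glycan list should stay broad, because the eluting sugar is a poor guide to specificity.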